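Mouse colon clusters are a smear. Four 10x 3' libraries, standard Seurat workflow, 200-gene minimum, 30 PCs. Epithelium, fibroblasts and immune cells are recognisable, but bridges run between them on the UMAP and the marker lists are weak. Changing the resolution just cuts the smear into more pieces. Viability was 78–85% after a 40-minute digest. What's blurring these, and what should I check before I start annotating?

My best bet is ambient RNA plus low-quality barcodes. Colon epithelium dies readily during digestion, spilling RNA into every droplet, and a 200-gene minimum lets plenty of debris through.

First, colour the UMAP by gene count, mitochondrial percentage, library and scDblFinder score, then plot Epcam, Krt8, Col1a1 and Ptprc. What sits in the bridges should separate the causes:

- Ambient RNA puts abundant transcripts such as Krt8, Muc2, Zg16 and Igkc at low levels across unrelated lineages. Run SoupX per library using the raw and filtered matrices, or CellBender if the barcode rank plot has no clear knee.
- Debris, empty droplets and dying cells give bridges with few genes or high mitochondrial content. Try a minimum of 500 to 800 genes, with mitochondrial limits around 10 to 15% for immune and stromal cells and 25 to 40% for epithelium. Check what you lose, since neutrophils and some lymphocytes are naturally low in RNA.
- Doublets give bridges with high counts and strong markers from two lineages. Run scDblFinder per library, expecting roughly 0.8% per thousand cells recovered, or half that with GEM-X.
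- One poor library gives bridges drawn mostly from that sample. Filter it separately and see whether the smear disappears without it. Save Harmony for matching cell types that still split by library after cleaning.

Check cell calls before running SoupX, since empty droplets called as cells can inflate its estimate. If a library has far more cells than expected and a separate low-UMI peak, rerun Cell Ranger with `--force-cells` about 20% above expected recovery, keeping part of that peak visible. Then remove barcodes below the trough unless they have markers of their own.

Next, correct ambient RNA, then filter, remove doublets, and redo normalisation, variable genes and PCA. Keep 30 PCs and start at resolution 0.3 to 0.5. You are ready to annotate when the three compartments separate and their markers are largely exclusive. Then subcluster each, expecting a real continuum from stem cells to mature colonocytes.

If bridges persist, annotate the confident cells and leave mixed clusters lacking markers of their own unassigned. For the next prep, strip the epithelium with EDTA, digest the lamina propria separately, and add dead cell removal and two washes before loading.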